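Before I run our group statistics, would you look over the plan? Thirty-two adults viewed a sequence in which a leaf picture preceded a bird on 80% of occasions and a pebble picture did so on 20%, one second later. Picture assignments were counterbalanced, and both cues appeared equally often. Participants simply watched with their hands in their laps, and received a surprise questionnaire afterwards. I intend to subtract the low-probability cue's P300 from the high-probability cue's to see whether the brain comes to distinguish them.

Your subtraction suits this question. It becomes hard to interpret in speeded tasks, where people who know the rule prepare a response on only some trials and the P300 enhancement can follow that preparation. Those designs call for matching response times and comparing fast with slow trials. Your participants only watched, so they had no response to prepare and there is no speed to equate.

Go ahead as planned. After routine artefact rejection, take each person's mean parieto-occipital amplitude from 300 to 600 ms after each cue. Calculate high minus low probability separately for the early and late halves of the session. Test the late difference, and its change from the early half, across participants, and report confidence intervals. Counterbalancing and equal cue frequency already deal with picture identity and rarity.

A difference that grows with exposure supports learned sensitivity to the probabilities, while the questionnaire tells you whether people can state them. Findings on what cue P300s reflect differ among laboratories, so check that growth in your recordings before drawing the conclusion.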